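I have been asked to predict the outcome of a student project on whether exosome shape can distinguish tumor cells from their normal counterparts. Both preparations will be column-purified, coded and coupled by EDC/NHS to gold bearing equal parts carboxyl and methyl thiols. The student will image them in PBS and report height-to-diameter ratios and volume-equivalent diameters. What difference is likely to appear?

Two groups that may differ in softness will be pressed against the same adhesive. Identical treatment does not guarantee identical distortion, because the softer object yields more. A difference in shape can therefore arise during mounting.

Tumor exosomes are thought to be the softer group, and this surface probably pulls membranes down through hydrophobic contact and direct anchoring. I expect ratios near 0.4 for them and 0.6 for the others, although the evidence is limited. The student could mistake that for a native difference, when on a better surface both sit near 0.6. Even the normal exosomes may be affected, since small survivors and fragments can look round.

The better starting surface is poly-L-lysine/glutaraldehyde on mica, however harsh a polycation sounds. It captures more exosomes and leaves them taller. The gold roughly halves volume-equivalent diameters, possibly by rupturing vesicles or selecting among them, so converting to volume will not save the project.

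I will recommend cleaved mica treated for 30 minutes with 0.01% poly-L-lysine and for 30 with 0.2% glutaraldehyde, rinsing after each. For about 100 particles per group, the student should plot the ratio against volume-equivalent diameter, check sizes by electron microscopy, and describe all shapes as immobilized.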